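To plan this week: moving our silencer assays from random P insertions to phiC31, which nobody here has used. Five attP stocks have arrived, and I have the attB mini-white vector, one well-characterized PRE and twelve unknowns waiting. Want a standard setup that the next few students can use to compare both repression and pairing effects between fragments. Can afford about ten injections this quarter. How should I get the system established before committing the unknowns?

I'd spend five injections putting the known PRE, flanked by FRT sites, into all five landing sites. Flipping it out then gives you a matched control at each without another injection. Sites differ greatly in both mini-white expression and how well they support silencing, so choosing one is the main job this quarter.

This week, start that cloning and check the stocks. Each needs a white mutant background, healthy homozygotes and no existing mini-white marker. Check whether they carry germline integrase, such as nanos or vasa phiC31 on the X, and cross it in if not. Order a heat-shock FLP stock and balancers, and fix one cloning position and orientation for all fragments.

As nobody has done this locally, use an injection service, with about 200 embryos per site and sequenced midiprep DNA at their preferred concentration. Cross survivors individually to white-eyed flies and screen the offspring carefully after aging them a few days, since silenced transformants can be almost white. Keep two or three independent lines per site, verify both junctions by PCR, and cross out the integrase. Allow about three months to reach homozygous excisions.

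At each site, compare hets and homozygotes with and without the PRE. Rear at 25°C and read pigment at 480 nm from three pools of 10 to 20 heads (30 to 50 for pale eyes) of three-day-old females, subtracting a white-eyed blank. Calculate repression as excision pigment divided by test pigment of matching zygosity, and the pairing effect as homozygous repression divided by heterozygous repression. A pairing effect clearly above 1 indicates pairing-sensitive silencing. Never assume the control simply doubles. At some sites mini-white alone rises far more, so a fragment line that doubles can still be silencing.

Choose a main site and a backup with orange control hets, unsaturated homozygotes and clear pairing-sensitive silencing. Plan to retest negative fragments at the backup, since a site can suit one element and not another. Use two remaining injections for a neutral spacer at those sites and three for the first unknowns, leaving nine for next quarter. If adding FRTs is impractical, inject empty vector and PRE at all five instead, which is faster but uses the whole budget. Either way, have future students raise the same control lines with every batch.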